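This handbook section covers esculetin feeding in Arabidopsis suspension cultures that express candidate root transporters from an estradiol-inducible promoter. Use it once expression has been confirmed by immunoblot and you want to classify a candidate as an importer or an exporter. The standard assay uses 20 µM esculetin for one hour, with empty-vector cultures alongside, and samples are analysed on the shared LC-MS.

1. Profile control cultures with and without esculetin. This reveals native coumarins and newly formed glycosides, which gain 162.053 Da per hexose.
2. Match cell density and estradiol treatment across flasks, since either can affect accumulation.
3. Filter and freeze cells and medium at once to halt metabolism. Extract the cells with acidified methanol.
4. **Quantify esculetin and its glycosides in both fractions**, using esculin as the glycoside standard. This step matters most. Export can deplete a large conjugate reserve while free intracellular esculetin climbs, so the parent alone can make an exporter look like an importer.
5. Add up moles per flask for cells (C) and medium (M). Compare C + M with the dose, because unequal losses imitate transport.
6. Calculate C/(C + M). A decrease from the empty-vector value, with a gain in the medium, supports export, and the converse supports import. Stable retention with changed glycoside proportions points to metabolism or compartmentation.
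7. Report net direction only, because intact cells cannot reveal whether esculetin or a glycoside crossed the membrane.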